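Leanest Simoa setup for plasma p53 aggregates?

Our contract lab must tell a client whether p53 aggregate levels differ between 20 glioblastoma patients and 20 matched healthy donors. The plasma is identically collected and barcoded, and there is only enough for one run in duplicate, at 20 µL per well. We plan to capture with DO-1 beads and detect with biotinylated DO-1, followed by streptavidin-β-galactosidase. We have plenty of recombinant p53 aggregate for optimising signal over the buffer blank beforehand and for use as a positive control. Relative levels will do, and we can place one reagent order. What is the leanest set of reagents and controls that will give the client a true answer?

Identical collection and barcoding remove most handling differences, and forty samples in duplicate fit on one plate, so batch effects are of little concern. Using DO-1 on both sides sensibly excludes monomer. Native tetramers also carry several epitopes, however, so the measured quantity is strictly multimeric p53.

Excluding monomer therefore does not establish that the assay answers the client's question. If normal oligomers supply most of the signal in both groups, a real difference in aggregates could vanish, and recombinant aggregate in buffer would give no warning. What distinguishes an aggregate from a healthy tetramer? Its subunits are misfolded, so the detector should recognise a site buried in the folded protein. PAb240 binds such a site in the DNA-binding domain, while DO-1 can still capture either form.

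How much background plasma contributes cannot be calculated. The few experimental data available suggest that healthy donors tend to read nearly as high as patients with DO-1 detection, while PAb240 separates them much better despite weaker recombinant signal. Comparing detectors on a few cases and controls would reveal this, but there is no plasma to spare.

Order DO-1 beads, biotinylated PAb240, streptavidin-β-galactosidase and standard Simoa consumables. Optimise that pair on recombinant aggregate, then run all forty samples in duplicate with buffer blanks and a recombinant positive control. Report relative levels of aggregated or unfolded p53, since unfolded monomer may contribute.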